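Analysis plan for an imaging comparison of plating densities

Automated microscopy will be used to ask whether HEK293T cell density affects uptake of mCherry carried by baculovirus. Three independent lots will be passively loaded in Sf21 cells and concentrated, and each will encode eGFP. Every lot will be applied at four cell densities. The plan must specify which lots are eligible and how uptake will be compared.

Eligibility will rest on preparation history and protein delivery as well as titre. Filtering these stocks after concentration causes a severe fall in mCherry delivery with little change in eGFP titre. A titre threshold alone would therefore admit lots that deliver too little protein to reveal a density effect.

Each lot will be clarified (4,000 × g, 10 minutes), filtered while dilute (0.45 µm PVDF) and pelleted (80,000 × g, 90 minutes). Material from 35–38 mL will be resuspended in 1 mL of ice-cold sterile PBS, pH 7.4. Handling will be aseptic because no further filtration will follow.

The primary outcome will be intracellular red intensity per cell at 6 hours, measured after washing and corrected against untreated wells. Green cells will be counted in parallel wells at 24 hours and reported separately as gene delivery. Densities will be compared within lots at the same non-saturating dose per cell.

Any lot filtered after concentration will be excluded regardless of titre and replaced with an unfiltered concentrate.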